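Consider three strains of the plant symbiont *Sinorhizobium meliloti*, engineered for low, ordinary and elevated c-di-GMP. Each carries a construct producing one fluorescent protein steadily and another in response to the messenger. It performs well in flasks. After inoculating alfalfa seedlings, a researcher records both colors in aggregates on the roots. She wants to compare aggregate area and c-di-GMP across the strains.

Let A be a strain's undisturbed aggregate area and E its sensor expression. The microscope records S = A × f(E), where f describes any effect of the sensor on aggregation in the host.

For two strains, S₁/S₂ = (A₁/A₂) × f(E₁)/f(E₂). Sharing a construct does not cancel the last factor, because E increases with c-di-GMP. If f drops far enough in the strongest inducer, the ranking reverses. Flask readings cannot supply f, and evidence is too sparse to predict it. It may equal one.

We therefore need A independently. Inoculate separate seedlings with each strain bearing only constitutive GFP, at the same dose and for the same duration. These plants provide all reported areas and counts, including zeros.

Now estimate f as mean sensor area divided by mean GFP area, beginning with the elevated strain. If f is convincingly near one, and number and compactness also agree, calculate relative c-di-GMP as (responsive − background)/(steady − background).

Otherwise, that ratio describes altered aggregates. Report the GFP morphology and state that the strain's level on roots could not be measured reliably.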